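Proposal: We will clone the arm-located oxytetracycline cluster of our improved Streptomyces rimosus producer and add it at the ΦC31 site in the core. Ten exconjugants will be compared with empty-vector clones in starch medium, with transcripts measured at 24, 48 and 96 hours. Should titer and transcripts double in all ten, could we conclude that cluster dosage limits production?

Review: The comparison removes an entire intervention to test one of its properties. Such designs tend to exaggerate that property's importance, because its accompaniments vanish from the control too. Flies overproducing a protein in their clock cells can change their daily activity relative to their parents, yet unrelated proteins can do likewise, possibly through the cost of expression.

Here the accompaniment is a new chromosomal neighbourhood. All ten clones would share it, and it could raise transcripts as well as titer, so you might declare dosage limiting when it isn't.

One relocated copy can perform as well as two, though labs report mixed outcomes, including no benefit. Please test your producer by deleting the native cluster, confirming loss of production, and integrating one verified copy at the same ΦC31 site. Ferment several independent clones with the others. Claim a dosage contribution only if two copies outperform this strain as well as the empty-vector clones. Without it, conclude only that the integrated cluster raised titer, through number, location or both.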